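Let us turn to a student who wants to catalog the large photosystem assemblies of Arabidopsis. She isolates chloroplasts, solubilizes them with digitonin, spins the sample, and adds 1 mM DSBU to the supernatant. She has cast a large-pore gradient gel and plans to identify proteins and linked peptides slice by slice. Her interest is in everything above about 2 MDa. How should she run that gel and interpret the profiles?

She should run an ordinary blue native gel. You may remember that DSBU can cause trouble with extraction. That happens when you cross-link intact chloroplasts and then try to dissolve them. Digitonin leaves most of the material behind, and you turn to SDS, relying on the links to keep assemblies together.

But look at her order of operations. The detergent went in first. Her complexes were in solution before they ever met DSBU, so the reagent cannot have hindered their release. Adding SDS now would only break up associations that happened to escape cross-linking.

She therefore quenches the reaction, adds Coomassie loading solution, and uses the normal blue cathode buffer. Then she cuts the lane, digests the slices, and plots each protein's abundance against apparent mass. What should she check? Known subunits ought to peak together. A newcomer with the same profile is a candidate partner, and an interprotein cross-link strengthens the case. If she finds no link, the question stays open, because many real contacts never yield a detectable one.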